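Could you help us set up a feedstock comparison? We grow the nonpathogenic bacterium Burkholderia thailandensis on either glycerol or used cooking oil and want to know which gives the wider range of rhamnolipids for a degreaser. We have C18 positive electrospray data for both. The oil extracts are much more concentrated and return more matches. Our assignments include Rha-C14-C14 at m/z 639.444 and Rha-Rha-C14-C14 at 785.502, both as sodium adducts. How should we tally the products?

Base the tally on resolved chromatographic peaks, since counting mass matches can count one product twice. Your organism is known to make di-rhamnolipids, which can lose rhamnose during ionization. Mono-rhamnolipids can apparently gain it there as well, and concentrated extracts might favor that.

Start by plotting 639.444 and 785.502 together, followed by every other pair with matching chains. Expect genuine di-rhamnolipid to elute first, and use standards to verify that your gradient resolves the classes.

Then judge each peak separately. A lighter ion tracking the earlier di-rhamnolipid peak is probably its fragment. A weak heavier ion tracking the later mono-rhamnolipid peak is a suspected addition product, so do not promote it to parent. If that is its only appearance, leave it out of the tally.

Addition has been described for only one strain, so test the direction with retention standards and pure mono-rhamnolipid at your sample concentration. Disproportionate fading on dilution is supporting evidence only.

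Finally, compare feedstocks at similar rhamnolipid loadings, marking unconfirmed congeners as putative and listing probable artifacts separately.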